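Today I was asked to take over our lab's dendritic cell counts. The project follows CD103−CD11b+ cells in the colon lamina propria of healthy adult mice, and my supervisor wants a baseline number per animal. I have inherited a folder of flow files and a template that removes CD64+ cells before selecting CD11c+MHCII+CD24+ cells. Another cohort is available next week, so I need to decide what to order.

Counts like these come from treating whatever survives macrophage exclusion as a DC. In the colon, however, some macrophages lack CD64. About 30% of this gate will be CD14+, mixing those macrophages with true DCs, so dumping CD14 would cost me DCs too. I need CD14 and CD26 together. I will count both CD26+ populations, with or without CD14, and omit CD14+CD26− cells, measuring the fractions in every mouse. The inherited files lack these stains, so I will label them "CD64−CD103−CD11b+ mononuclear phagocytes" and note that they probably overstate recovered DCs.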